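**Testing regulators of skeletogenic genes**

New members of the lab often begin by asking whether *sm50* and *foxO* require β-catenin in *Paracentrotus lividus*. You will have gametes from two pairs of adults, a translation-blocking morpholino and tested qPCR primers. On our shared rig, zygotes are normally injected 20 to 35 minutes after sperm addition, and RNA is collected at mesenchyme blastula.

The natural first attempt is routine zygote injection, which makes these dependent genes look independent.

1. **Inject eggs, then fertilize.** Morpholinos leave existing protein intact, and roughly 20 minutes of β-catenin synthesis gives near-control skeletogenic transcript levels.
2. **Keep controls and later-injected siblings.** Loss confined to the egg-injected group shows dependence that brief synthesis satisfies.
3. **Measure *foxA* too.** A fall exceeding twofold confirms that the later injection worked.
4. **Record injection times.** Both schedules animalize embryos, so appearance cannot show that the earliest input was removed.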